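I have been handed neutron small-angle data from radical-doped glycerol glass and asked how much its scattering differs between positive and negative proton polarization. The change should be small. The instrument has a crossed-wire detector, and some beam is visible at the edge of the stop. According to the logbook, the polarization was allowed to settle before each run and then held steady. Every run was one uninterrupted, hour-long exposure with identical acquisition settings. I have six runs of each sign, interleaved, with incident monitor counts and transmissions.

Wire detectors can vary in sensitivity in step with a repeating frame sequence, faking a transmission change in beam spots and contaminating low Q. If these were framed cycles, I would need to subtract the time-dependent part of an identically framed blank, and avoid normalizing by the spot.

But each run here is a single exposure, acquired the same way. There is no frame sequence for such a pattern to follow. I'll mask the leak, apply the usual monitor and transmission corrections, and calculate ⟨I₊⟩ − ⟨I₋⟩, taking the uncertainty from the repeats.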